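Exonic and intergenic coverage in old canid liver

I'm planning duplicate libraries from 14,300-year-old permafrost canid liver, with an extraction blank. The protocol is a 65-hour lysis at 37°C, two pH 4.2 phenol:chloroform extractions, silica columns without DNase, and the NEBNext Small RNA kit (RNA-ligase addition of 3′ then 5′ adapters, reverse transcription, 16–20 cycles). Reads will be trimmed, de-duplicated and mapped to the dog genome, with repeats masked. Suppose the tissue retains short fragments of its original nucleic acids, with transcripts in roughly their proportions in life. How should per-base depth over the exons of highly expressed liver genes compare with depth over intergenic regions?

Coverage depends on which molecules enter the library. Genomic DNA gives roughly even depth over unique sequence, whether or not it is transcribed. RNA gives depth in proportion to transcript abundance, concentrated over exons because most introns are removed and rapidly degraded. Your protocol selects for RNA at two stages. At pH 4.2, phenol:chloroform draws most DNA into the organic phase and interface, and the small RNA kit then attaches adapters with RNA ligases, which favour single-stranded RNA and work poorly on duplex DNA.

The omission of DNase deserves a moment's thought, since some short, damaged DNA could pass both stages. To erase the contrast, though, it would have to supply about as much depth at every base as RNA supplies at the most abundant transcripts. A hepatocyte has only a few copies of each gene, but thousands or more copies of messages such as albumin. Any DNA reads are also spread over roughly 2.4 billion bases. As a rough illustration, a million 30-nucleotide DNA reads would give only about 0.01-fold depth, while just a thousand RNA reads on a 2,000-base transcript would give 15-fold. Carryover would add a thin background without hiding the exonic peaks.

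Per-base depth over the exons of highly expressed liver genes should therefore be far greater than intergenic depth, plausibly by two or more orders of magnitude, although the exact ratio depends on preservation and library complexity. Expect clear, if uneven, coverage over genes such as albumin, the apolipoproteins and the fibrinogens, predominantly on the sense strand. Introns should be much lower, and most intergenic bases should have no reads. De-duplication may trim the tallest peaks, but will leave the contrast intact. The same pattern should appear in both libraries and be essentially absent from the blank.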